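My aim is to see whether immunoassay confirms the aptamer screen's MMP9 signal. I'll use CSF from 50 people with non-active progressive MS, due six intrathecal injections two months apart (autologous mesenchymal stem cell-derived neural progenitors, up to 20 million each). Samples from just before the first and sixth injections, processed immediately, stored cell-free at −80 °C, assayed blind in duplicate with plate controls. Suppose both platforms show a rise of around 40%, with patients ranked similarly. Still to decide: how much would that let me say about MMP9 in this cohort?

Let's put the two comparisons on the board: aptamer against antibody, and sixth visit against first. For the first, we might worry that an aptamer is reporting another protein, or a change in MMP9's binding partners. But an antibody assay uses different reagents and calibration, so an artefact would have to reproduce both the 40% rise and the patient ranking. Provided the readings sit above the quantification limit, that is unlikely. A constant calibration error cancels in each patient's ratio.

Now, what doesn't cancel between visits? If we assay everything together, the baseline tubes have spent about ten months longer in the freezer, and both platforms would inherit any loss. To create the whole rise, those tubes would have to lose nearly 30% more of their MMP9. Storage loss is possible, but that is a lot for promptly processed, cell-free aliquots at −80 °C with matching thaw histories. We can check whether baseline values fall with storage age across the enrolment period, but it isn't our leading explanation.

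The other difference is that the later sample follows five lumbar punctures, five cell doses and ten months of disease. The two-month gap makes a brief reaction to the needle an unlikely cause, and non-active disease makes a cohort-wide inflammatory flare unlikely. Still, without a comparison group we cannot separate the cells' effect from the procedure or time. That limits attribution while leaving the measurement intact.

So we could say that immunoassay confirms the screen: CSF MMP9 rose by about 40% in this cohort between baseline and the sample taken two months after the fifth injection. We would report the paired change with its interval and the agreement between platforms. We could call MMP9 a candidate treatment-associated marker, but we would not have shown its enzymatic activity, cellular source or connection with benefit. Attributing the rise to the cells would need sham-injected patients sampled on the same schedule.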